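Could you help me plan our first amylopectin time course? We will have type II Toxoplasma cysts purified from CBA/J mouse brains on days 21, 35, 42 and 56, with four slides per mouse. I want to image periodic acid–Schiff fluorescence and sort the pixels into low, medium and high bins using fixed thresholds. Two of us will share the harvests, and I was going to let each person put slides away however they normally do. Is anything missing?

You both need to preserve the slides the same way, and I recommend paraformaldehyde. Brain cysts like yours fluoresce more weakly when fixed and stored in methanol at −20 °C. An all-methanol series still follows the general course of the signal, but if only one of you uses it, that person's harvests will shift toward your low bin and seem to have lost amylopectin.

Agree on this procedure:

1. Fix the mounted cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes.
2. Transfer them to PBS at 4 °C. Date each slide, since lengthy storage in buffer can't be assumed harmless.
3. To stain, use 0.5% periodic acid for 5 minutes, then a 1:10 dilution of Schiff reagent in tap water for 10 minutes, protected from light.
4. Capture every image at a single exposure below saturation, and apply your thresholds unchanged.

Should a slide end up in methanol by mistake, leave its intensities out of the pooled data. Tape these steps above the bench and follow them from day 21 onward.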